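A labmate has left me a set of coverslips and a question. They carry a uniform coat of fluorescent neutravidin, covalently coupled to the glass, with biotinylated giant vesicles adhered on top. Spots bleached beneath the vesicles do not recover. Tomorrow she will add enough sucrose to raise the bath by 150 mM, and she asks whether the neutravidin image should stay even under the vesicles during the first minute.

I would expect dark holes if the linkers were anchored only in fluid lipid, because blisters can push such bonds aside even when bleaching shows no recovery. Her neutravidin is covalently fixed to glass, however, so stretching cannot make it slide. The straightforward prediction holds, and the image should stay even. If the membrane lifts, bonds will release or lipids will pull out while the protein stays behind. I'll tell her to compare background-subtracted images before and after as usual, and to use a lipid dye to see any detachment.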